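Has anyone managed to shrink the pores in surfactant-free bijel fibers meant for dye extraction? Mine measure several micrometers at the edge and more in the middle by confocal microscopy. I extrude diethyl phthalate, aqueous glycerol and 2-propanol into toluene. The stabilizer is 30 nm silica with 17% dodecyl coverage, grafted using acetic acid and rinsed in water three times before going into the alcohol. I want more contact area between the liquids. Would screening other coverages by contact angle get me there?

That screen would miss the likely cause, which is leftover acid. Your rinsed silica sits near pH 3. Raising the pH ionizes it and can refine domains about tenfold while hardly moving the contact angle, even though electrostatic adsorption barriers would suggest coarsening.

While the particles are still in water, bring them to pH 7–8 with 0.1 M NaOH, following a meter. Start at 7 for 17% coverage. Only then spin them down and resuspend them in 2-propanol twice. The mechanism is unsettled, so confirm the improvement from middle to edge against your present fibers.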